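About 400 micrometres into an anaesthetised adult rat's sensory cortex, slow brain waves flip their sign. One might expect a shallower flip in a two-week-old pup. It actually lies about twice as deep, because immature middle layers leave a deep source of current in charge.

Microscopists meet a similar surprise when they upgrade the fluorescent indicator that reports neuronal activity. A faster version can give smaller peaks, partly because flashes fall between frames and probably because they accumulate less. Judged by the old standard, healthy animals look impaired. In both cases, a yardstick has silently retained the characteristics of whatever it was made on.

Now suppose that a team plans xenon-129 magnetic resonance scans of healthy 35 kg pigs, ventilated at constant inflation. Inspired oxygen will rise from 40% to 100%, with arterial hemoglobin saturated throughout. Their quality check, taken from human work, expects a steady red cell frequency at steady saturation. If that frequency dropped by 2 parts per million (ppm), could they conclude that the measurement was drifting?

The quality check is their adult landmark, or their old brightness standard, and the pig is the newcomer. It predicts too little movement, so the team risks discarding physiology as instrument error.

The comparisons can only raise that doubt. What pigs actually do is a separate fact: their red cell frequency falls as oxygenation rises, the reverse of ours. On limited evidence, it keeps falling after saturation, by about 2 ppm over this range. Differences in hemoglobin are suspected but unproven.

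The team should consult the neighbouring signal from lung membranes. A drifting reference moves both peaks equally, whereas a real red cell response leaves the membrane near 197 ppm and narrows the gap from about 12 to 10. They should then add intermediate oxygen levels, shuffle the order, wait about 20 minutes at each, and calibrate against arterial oxygen pressure measured just before every scan.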